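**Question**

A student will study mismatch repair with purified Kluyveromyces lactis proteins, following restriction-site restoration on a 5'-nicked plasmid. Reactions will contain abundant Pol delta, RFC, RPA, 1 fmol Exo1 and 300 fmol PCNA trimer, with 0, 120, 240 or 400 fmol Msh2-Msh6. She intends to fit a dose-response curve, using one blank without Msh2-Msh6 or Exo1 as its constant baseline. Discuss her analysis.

**Model answer**

The titration raises one component while a partner it shares stays fixed. Other users of that partner tend to lose activity as the dose rises, so separately measured signals may not add up. Enzymes anchored together on yeast lipid droplets can likewise produce less than the best one anchored singly, probably because space runs out.

Here Msh2-Msh6 and Pol delta both use PCNA. The blank reports polymerase displacing the nicked strand, and this background may decline along the series. A constant baseline would then understate repair most at high doses, flattening the curve.

In budding yeast, Msh2-Msh6 partly inhibits displacement at lower ratios and nearly abolishes it at about 1.3 per PCNA trimer, her top dose. Exo1 or Rad27 then restores yield. The inhibition depends on PCNA interaction, perhaps competitive, and needs no mispair binding. This is not established for her species, so she should pair every dose with its own Exo1-free reaction. If it applies, those controls should progressively lose the slower, flap-bearing fragment characteristic of polymerase-only product. She should fit mature product, assessed against each matched control.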